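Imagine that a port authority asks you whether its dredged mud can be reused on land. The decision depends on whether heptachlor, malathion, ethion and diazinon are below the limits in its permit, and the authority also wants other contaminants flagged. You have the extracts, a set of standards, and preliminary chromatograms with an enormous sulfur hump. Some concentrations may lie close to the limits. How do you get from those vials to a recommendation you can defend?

Most people would reach for tetrabutylammonium sulfite, having read that copper attacks these pesticides. Others would use copper and correct for a large assumed loss. Both have taken a warning about fine powder and applied it to every form of the metal. Properly prepared coarse granules cost you only around 10–15% of these four in solvent.

Think what that does to your decision. If you assume that 30% survives when 90% really does, your corrected concentration is three times too high, and acceptable mud may be condemned. And sulfite buys no general safety, since it can lose roughly half of certain compounds you might want to flag.

So begin with high-purity granules, 10 to 40 mesh. That is the choice to remember. Activate them using concentrated hydrochloric acid, and follow with nine rinses: three of ultrapure water, three of methanol and finally three of dichloromethane. Feed them into the extract by the half teaspoon until new metal no longer darkens. Chill overnight in the refrigerator, and add more if you see further darkening. Do all of it, because smaller surface area is only our best explanation, and rinsing and temperature may matter too.

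Next, measure recovery for every target in triplicate. Put the internal standard in after cleanup, normalize to it, and take a hundred times treated over untreated. If our four land well under eighty, question your particle size, residual acid and dose. Run a treated blank so that you don't blame the port for laboratory plasticizers. If you compare cleanups, look at the tenth percentile, since medians conceal the casualties.

Now, the evidence here is modest and doesn't extend to mud or very low concentrations. Spike a real extract near the permit level, subtract its native contribution, and establish recovery there. Make sure the sulfur peak at m/z 64 and 256 is absent. Only then compare your concentrations with the limits, applying measured recovery if the permit calls for correction.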